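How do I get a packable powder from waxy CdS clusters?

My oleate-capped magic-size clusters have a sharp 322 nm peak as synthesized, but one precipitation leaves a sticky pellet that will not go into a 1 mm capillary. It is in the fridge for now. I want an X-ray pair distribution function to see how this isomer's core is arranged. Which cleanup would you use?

Most people would keep washing with alcohol until the pellet crumbles. Unfortunately, purifying oleate clusters can produce ordinary quantum dots, so your data could describe a mixture that looks too large and too crystalline.

I would start again, using phenylacetic acid in place of oleic acid to make the cadmium precursor. Adjust the heating to stop short of dot nucleation, then incubate near 60 °C until the peak plateaus. Try an aprotic antisolvent on a small portion, since alcohols can encourage the 311 nm isomer, and use the fewest washes that clear free ligand.

Reports on ligand choice are mixed, so let your own spectra decide. After every wash and after drying, you want the same peak, around 10 nm wide, without extra absorption at longer wavelengths.

Also, avoid the fridge. Your isomer can switch to the 311 nm form at 15 °C, even when dry. Vacuum-dry quickly, measure promptly at a temperature you have checked preserves it, and retake the spectrum afterward. Suspect dots if sharp correlations outlast 10–20 Å.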